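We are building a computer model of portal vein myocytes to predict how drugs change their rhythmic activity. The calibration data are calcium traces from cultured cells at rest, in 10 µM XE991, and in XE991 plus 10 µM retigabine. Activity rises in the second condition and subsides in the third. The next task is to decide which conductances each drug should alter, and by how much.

Start with the Kv7 current in vehicle, Iv. Setting it to zero under XE991 would force the fit to assign retigabine's whole effect to another conductance, so derive what remains instead.

For simple one-site inhibition at concentration C, the blocked fraction is C/(C + IC50). The remainder is therefore u = 1/(1 + C/IC50), and the current in blocker is Ix = u × Iv.

If the opener multiplies surviving current by a factor F at the relevant voltage, the current in both drugs is roughly Ir = F × u × Iv. Baseline is regained when F × u reaches one. Dividing current regained by current lost gives recovery:

R = (Ir − Ix)/(Iv − Ix) = u(F − 1)/(1 − u).

The decisive input is u, which depends on the subunit. IC50 is 1–5 µM for Kv7.1–7.4 but near 60 µM for Kv7.5. At 10 µM, Kv7.4 keeps less than a fifth of its current and is barely rescued. Kv7.5-containing channels keep about half, so any F above two carries them past baseline. For Kv7.1, retigabine gives no enhancement and R is zero.

To apply this, first identify the culture's main subunits by quantitative PCR, using immunostaining as support without comparing signals between antibodies. Estimate u, substituting measured inhibition wherever possible because the equation leaves too much Kv7.5 unblocked. Calculate F × u as a rough forecast.

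Then measure Iv, Ix and Ir by voltage clamp and compute R, with one indicating full recovery. Include Kv7.4 as a benchmark, and pair Kv7.5 with Kv7.3 if it expresses weakly. Last, record potential and calcium simultaneously. The derivation predicts repolarization as spikes cease, and shrinking rescue as u approaches zero. Add a second drug target if suppression continues when u is verified to be very small.

Agreement among laboratories is incomplete, and the supporting currents come from transfected heteromers at −20 mv. Check these relationships in the myocytes before fixing parameters, and remember that a good fit cannot exclude additional drug actions.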